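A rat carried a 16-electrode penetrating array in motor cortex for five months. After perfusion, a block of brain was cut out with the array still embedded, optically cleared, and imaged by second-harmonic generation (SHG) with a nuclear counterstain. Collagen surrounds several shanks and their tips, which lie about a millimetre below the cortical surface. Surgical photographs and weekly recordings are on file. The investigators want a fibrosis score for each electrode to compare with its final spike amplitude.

The array was imaged while still in the brain, so the tissue around each tip is the tissue that surrounded it in life. Ordinary scoring is appropriate.

The origin of tip collagen becomes a problem when an array has been pulled out. Normal pia also gives an SHG signal, and it can come away with the device and cover tips that had been in cortex. One must then match its vessels to a pre-insertion photograph and consult the recordings to establish penetration. Here there was no withdrawal to move the pia, and the depth of the tips is directly visible. Vessel matching is unnecessary, and the work proceeds as follows.

1. Assemble the tiled stacks and use side views to locate the cortical surface, each shank, and each tip.

2. Define a sampling volume of the same size around every tip. Sample the shanks separately, leaving out the normal meninges at the surface.

3. Mask the walls of blood vessels, which contain collagen whether or not there is scar.

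4. Set an SHG threshold using cortex away from the implant, imaged with the same settings and at a similar optical depth. Fix this rule before looking at the recordings.

5. For each volume, divide the number of tissue voxels above threshold by the total number of usable tissue voxels. Exclude vessels, the electrode, and any region it shadows from both counts.

6. Inspect the nuclear channel. A cellular, collagenous sheath following a shank within cortex supports fibrosis.

7. Plot each electrode's collagen fraction against its spike amplitude in the last sessions, keeping silent electrodes in the report.

The excess collagen can be reported as fibrotic encapsulation present in vivo. Any relationship with amplitude describes this one implant and does not by itself establish cause.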